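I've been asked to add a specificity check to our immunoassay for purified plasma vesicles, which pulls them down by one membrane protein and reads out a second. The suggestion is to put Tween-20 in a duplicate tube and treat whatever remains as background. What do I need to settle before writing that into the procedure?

I can't assume the remainder is background. Tween-20 can actually increase real vesicle signal. That's known from one plasma standard read by CD81/CD63, so it's a risk to test here.

I'll compare untreated, Tween-treated and sonicated portions of one preparation, with detergent matched in blanks and calibrators. About 20 minutes of sonication, kept cool, can nearly erase the signal, though possibly by harming epitopes. I'll therefore measure each protein alone too, and write in only a treatment that removes the joint signal and spares both.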